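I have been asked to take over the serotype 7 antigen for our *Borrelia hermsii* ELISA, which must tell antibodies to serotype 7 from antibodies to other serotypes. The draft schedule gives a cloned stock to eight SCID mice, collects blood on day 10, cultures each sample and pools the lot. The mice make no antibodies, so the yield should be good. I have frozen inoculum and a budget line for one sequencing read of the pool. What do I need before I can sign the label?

A quick sign-off would put "serotype 7" on what is probably a mixture. Gene conversion at the vmp expression locus happens without antibodies, so variants accumulate while the founder persists. I should expect most day-10 cultures to be detectably mixed, even if their best sequence match is 7. Multiplying switching rate by generations suggests a few percent at most, but that estimate is too unreliable to certify a batch.

The change that matters most is an earlier harvest. Day 3 is my starting guess, although the evidence for undetectable switching then comes from immunocompetent mice. The day-10 evidence is also thin, so I need a pilot.

First, I will type the inoculum and save its DNA.

Second, I will type serial pilot samples, choose the earliest day with enough material, and keep culture outgrowth short.

Third, I will amplify the expression locus from each culture separately and run uncut and digested products beside the inoculum. Once I have excluded partial digestion, extra bands or fragments adding up to more than the amplicon suggest a mixture.

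Fourth, I will inspect the traces for overlapping peaks and settle doubtful ones by deep sequencing or cloning the amplicon. With n clones, my chance of seeing a variant at fraction f is 1 − (1 − f)^n. I need about 60 for a 95 percent chance of catching a 5 percent variant.

Fifth, I will pool only cultures that meet the ELISA's purity requirement and confirm the protein by immunoblot. We must agree on that requirement beforehand, since I do not know how much a minor variant affects the signal.

If few cultures pass, I will harvest sooner, or reclone by limiting dilution and retype. Expansion in medium alone would still need typing. For an assay this specific, I will also price recombinant Vmp.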